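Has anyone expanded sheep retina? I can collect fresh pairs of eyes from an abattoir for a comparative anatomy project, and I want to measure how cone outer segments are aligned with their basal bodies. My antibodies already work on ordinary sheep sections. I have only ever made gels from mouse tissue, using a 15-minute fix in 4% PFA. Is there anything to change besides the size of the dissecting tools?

Test a much longer fixation before collecting measurements. Your mouse timing leaves dog outer segments torn and irregularly swollen, and similar distortion would spoil your angles. Dog tissue fares better with about a hundred times longer in fixative, yet still expands roughly fourfold and retains its ciliary protein arrangement. That evidence is canine, so treat it as a starting point for sheep.

Make eyecups from each pair. Give one your usual treatment, and give its partner 4% PFA for 3 hours followed by 2% PFA for 24 hours. Punch matching regions afterward and process them identically, including 90 minutes at 95°C in SDS buffer. Save some tissue unexpanded.

Judge the outer segments against that tissue with cone arrestin and rhodopsin, because normal tubulin staining can conceal a failed preparation. Next, divide each gel's expanded diameter by its original diameter, using 4.2 as a guide. Finally, confirm that centrin is internal to the axoneme and CEP290 external. Adopt the long schedule if it improves shape while expansion and labeling remain adequate.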